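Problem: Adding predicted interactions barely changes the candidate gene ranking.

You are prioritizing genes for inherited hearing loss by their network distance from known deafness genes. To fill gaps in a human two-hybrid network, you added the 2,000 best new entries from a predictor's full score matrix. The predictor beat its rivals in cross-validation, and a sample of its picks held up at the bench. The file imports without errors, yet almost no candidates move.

Likely cause: The additions may be mostly self-pairs, which shorten no paths. Proteins bind themselves at a much higher rate than they bind arbitrary others, so predicting homodimers can pass both validations without uncovering partners.

Fix: Count rows with identical identifiers in every predictor's list. If they are common, evaluate them separately. Strip self-pairs from the candidates and held-out positives, exclude training pairs, and compare precision on each model's new top 2,000. Rebuild the network with that winner, and test a sample of its reranked pairs before trusting it.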